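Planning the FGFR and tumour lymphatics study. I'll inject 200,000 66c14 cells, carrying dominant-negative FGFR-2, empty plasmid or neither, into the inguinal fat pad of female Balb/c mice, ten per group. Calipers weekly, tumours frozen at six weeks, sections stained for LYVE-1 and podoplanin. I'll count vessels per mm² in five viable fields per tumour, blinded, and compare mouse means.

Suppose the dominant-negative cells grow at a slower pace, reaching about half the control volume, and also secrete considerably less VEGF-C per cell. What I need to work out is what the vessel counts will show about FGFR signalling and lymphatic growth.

Let's start with what a lymphatic sprout senses. It responds to nearby VEGF-C, whose concentration depends mainly on secretion per cell, cell packing and local clearance. If our dominant-negative cells secrete considerably less and pack similarly, each patch of viable tumour supplies a weaker stimulus, whatever the total volume.

We do have to consider size, since smaller tumours might have fewer lymphatics simply because they are less advanced. Half the volume, however, means about 80% of the diameter, so we might be comparing roughly 8 mm with 10 mm. Both are far larger than the distances over which oxygen and growth factors spread, and counting per mm² of viable tissue removes the simple effects of area and necrosis. For size alone to halve density, density would have to rise in proportion to volume, which is unlikely in established tumours. If anything, smaller tumours have proportionally more lymphatic-rich rim, which would slightly mask a reduction. We can sample at comparable distances from the edge and plot density against volume to check this with the mice we already have.

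We might also worry that LYVE-1 marks some macrophages and podoplanin marks fibroblasts. They could distort a measurement of stained area, but should contribute little when we count vessel-shaped structures supported by both markers.

So we should expect lower lymphatic density in the dominant-negative tumours, with the parental and empty-plasmid groups resembling each other, and size is unlikely to explain it. That would support the reading that FGFR signalling in the tumour cells promotes lymphatic growth, plausibly through VEGF-C. Establishing VEGF-C as the mediator would take a rescue experiment. Because the construct is in the tumour cells, the counts won't test FGFR signalling in the lymphatic endothelium itself.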